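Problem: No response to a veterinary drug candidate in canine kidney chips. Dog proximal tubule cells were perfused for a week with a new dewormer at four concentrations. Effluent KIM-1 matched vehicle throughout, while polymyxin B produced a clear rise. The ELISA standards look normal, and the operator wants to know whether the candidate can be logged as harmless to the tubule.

Only polymyxin B has raised the marker, which validates nothing for the dewormer. Limited evidence from human chips shows that KIM-1 can remain flat at ten times a cell-killing concentration despite a working control.

Remedy: Check your canine chips by staining every dose and both controls with calcein AM, ethidium homodimer-1 and Hoechst 33342. Percent viability is 100 × (nuclei − dead cells) / nuclei. Measure drug and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Log "no detectable injury" only if viability matches vehicle and exposure is confirmed.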